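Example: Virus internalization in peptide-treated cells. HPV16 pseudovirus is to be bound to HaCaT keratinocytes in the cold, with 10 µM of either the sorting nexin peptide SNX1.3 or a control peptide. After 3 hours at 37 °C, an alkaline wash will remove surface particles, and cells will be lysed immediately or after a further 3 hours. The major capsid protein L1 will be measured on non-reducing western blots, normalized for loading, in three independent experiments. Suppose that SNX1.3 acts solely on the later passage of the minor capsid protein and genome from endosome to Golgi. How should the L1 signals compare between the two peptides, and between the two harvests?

After the alkaline wash, the L1 I measure is essentially what has entered minus what has been degraded. Most L1 separates from L2 and the genome in endosomes and goes on to lysosomes, so its fate is largely independent of the step SNX1.3 blocks.

Could that block still shift the signal? Some L1 accompanies the genome towards the Golgi and might be redirected, but it is a minority, especially this early, and a whole-cell lysate counts it in either compartment. A large difference would require altered uptake or degradation, which the premise excludes.

I also consider whether the harvests are comparable. Any residual surface virus should be similar with both peptides, and stripping leaves little to enter during the chase. Capsid processing can move L1 from disulfide-linked forms into monomer and fragments, so I would compare the same set of bands throughout. That processing should also be alike with both peptides.

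I expect about equal L1 signals for SNX1.3 and control at 3 hours, and about equal signals again at 6 hours. Intact L1 should be weaker at the later harvest by a similar proportion in both, possibly with more cleavage products, although the extent of that fall has to be measured.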